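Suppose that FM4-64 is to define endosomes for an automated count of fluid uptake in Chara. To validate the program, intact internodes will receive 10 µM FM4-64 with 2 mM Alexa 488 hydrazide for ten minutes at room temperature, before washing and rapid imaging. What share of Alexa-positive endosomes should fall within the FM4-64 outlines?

The plan assumes that whatever is added outside a barrier is promptly available inside. Where passage is restricted, the response falls short. Thus a nutrient in the medium can fail to support Vibrio natriegens mutants that need it for their walls, possibly for lack of import.

Here the obstacle is probably the algal wall, delaying one dye more than the other. The size of the shortfall is particular to Chara: expect under 60%, which could be wrongly blamed on the program or on sorting.

To avoid vesicles forming before both dyes arrive, load prechilled cells with the mixture for 45 minutes on ice, wash cold, and chase warm for 40 minutes. Overlap will probably exceed nine in ten under these conditions, so validate the program on those cells.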